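Cultured fly cells are used to manufacture Hedgehog, a signalling protein. Its maturation consumes cholesterol, which insects cannot make, and under heavy production ordinary medium can run short. Unfinished protein stays inside the cells, where it is easily mistaken for finished protein clinging to membranes.

Separating mouse pups from their mothers and weaning them early is meant to model childhood adversity. Pups fed only recovery gel are light and high in stress hormone, whereas those on moistened chow are nearly normal, so malnutrition may be responsible. In both fields, a persuasive explanation is ready before anyone examines the food.

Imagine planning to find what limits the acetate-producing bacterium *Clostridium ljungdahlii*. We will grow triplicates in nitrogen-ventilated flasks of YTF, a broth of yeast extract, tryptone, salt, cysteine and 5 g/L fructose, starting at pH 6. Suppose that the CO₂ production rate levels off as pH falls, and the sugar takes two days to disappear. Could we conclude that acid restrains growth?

That inference assumes that an organism with fuel has everything else it needs. When a lesser ingredient runs out, performance sags, and whatever is changing visibly gets the blame. Acid is the ready explanation here, as membranes and separation were above, and the broth is the unexamined diet. We could underrate the bacterium and spend months on acid tolerance.

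The comparisons cannot name the missing ingredient, but microbiology can. Standard YTF supplies too little iron for this species. Deprived cells go on consuming sugar steadily while building little biomass, so neither matching triplicates nor eventual sugar exhaustion clears the medium.

A flat metabolic rate with sugar remaining should prompt a nutrient test. Split one starter culture between plain YTF and YTF with 20 µM iron(II), supplied as 5.6 mg/L iron(II) sulfate heptahydrate. Expect iron to remove the plateau, halve the time and raise final optical density from roughly 1.2 to 2. Turn to acidity only if iron and other candidate nutrients fail.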